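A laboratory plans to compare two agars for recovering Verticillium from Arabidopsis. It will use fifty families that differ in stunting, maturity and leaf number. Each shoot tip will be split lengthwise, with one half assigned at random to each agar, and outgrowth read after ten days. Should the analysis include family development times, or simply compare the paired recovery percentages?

Mixed genotypes invite a familiar error, in which one group scores higher because it contains more of an incidental trait. Disease genes, for example, can seem distinctively connected because of the functions they happen to serve. In Arabidopsis, slow families tend to be less colonised and more stunted, so grouping plants by appearance probably also groups them by speed, making the healthiest look more hospitable to fungus.

For that to distort a comparison, the groups must differ in development. Here every shoot contributes to both, so the two agars receive exactly the same mixture of fast and slow plants.

The simple paired comparison is correct. Calculate each family's percentage of halves yielding fungus on each agar, subtract one from the other, and report the mean difference with a confidence interval across families.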